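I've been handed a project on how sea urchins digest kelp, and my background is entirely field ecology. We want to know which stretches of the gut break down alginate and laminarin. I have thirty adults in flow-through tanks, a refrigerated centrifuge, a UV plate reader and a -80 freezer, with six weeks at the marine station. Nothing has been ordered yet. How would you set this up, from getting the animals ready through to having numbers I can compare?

I'd measure reducing sugars released from each polysaccharide by extracts of each gut region. Order sodium alginate, laminarin, glucose, PAHBAH reagent, a Bradford kit, buffer chemicals, UV-transparent plates and commercial alginate lyase and laminarinase as positive controls now, and borrow a heating block.

- Feed everyone the same kelp for two weeks, using six animals to practice dissection and find dilutions giving linear rates.
- In week three, dissect twelve similar-sized animals, keeping the rest in reserve. Separate esophagus, stomach, intestine and rectum, saving contents separately from rinsed walls, since microbes may contribute.
- Weigh, homogenize in five volumes of cold buffer, spin at 12,000 g for 15 minutes at 4°C, and freeze aliquots at -80°C. Check one fresh against frozen.
- In weeks four and five, incubate extracts in triplicate with 0.25% substrate at tank temperature for 30 to 60 minutes, starting near pH 6 for laminarin and 7.5 for alginate. Heat with alkaline PAHBAH and read at 410 nm against glucose.
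- Include substrate-only and boiled-extract blanks, because kelp contributes sugar. Confirm alginate lyase by rising absorbance at 235 nm.

Report rates per mg protein and per whole region, comparing regions within each substrate with urchin as a random effect. Keep each animal's regions on one plate, and leave week six for repeats.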